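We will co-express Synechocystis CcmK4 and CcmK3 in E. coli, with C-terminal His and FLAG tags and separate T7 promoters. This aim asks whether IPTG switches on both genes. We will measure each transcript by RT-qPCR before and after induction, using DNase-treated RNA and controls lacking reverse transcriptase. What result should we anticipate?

Plasmid carryover is the usual objection, but the DNase treatment and controls cover it.

Tagged products are standing in for native ones, and tags can change a protein's behaviour. In worm neurons, mNeonGreen forms spots by itself, probably by aggregating. With this pair, C-terminally tagged CcmK4 appears to be proteolysed and same-end tags underreport association, so a pull-down would call for N-terminal His on CcmK4.

Those effects may well occur in these cells, but they mislead only when the answer depends on the proteins' survival or binding. This aim asks whether RNA is made, and neither clipping a finished protein nor weakening its contacts undoes transcription. Keep the constructs, run the RT-qPCR as written, and expect both transcripts to rise after IPTG.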